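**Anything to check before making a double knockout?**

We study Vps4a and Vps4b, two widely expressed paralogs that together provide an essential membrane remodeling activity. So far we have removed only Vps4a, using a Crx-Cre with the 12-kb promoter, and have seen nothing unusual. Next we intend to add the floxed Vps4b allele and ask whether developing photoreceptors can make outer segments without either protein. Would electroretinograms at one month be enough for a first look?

**Accepted answer:** Switch to the 219-kb BAC-Crx-Cre before combining the alleles. Your present Cre also acts in the retinal pigment epithelium and areas of the brain. Vps4b may be covering for the loss there, so an uneventful single knockout says nothing about specificity. With both gone, you risk distorted retinal layers, runting, and early death. Your recordings could look equally bad with either driver and would hide the difference.

Ask for the BAC construct by name and run a tdTomato cross on arrival. Rods and cones should be red and the epithelium unlabeled. Look at bipolar cells as well. Do this check even if the paperwork is clear, because the recommendation comes from HSP90 paralogs and may not transfer exactly.

Generate Cre-positive mice homozygous for both floxed alleles, with Cre-negative siblings as controls, and verify protein loss in tissue sections. Also move your schedule forward, since few photoreceptors may survive a month. Examine layering and disc ultrastructure nine days after birth, record at about fifteen days, and section again at about seventeen.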